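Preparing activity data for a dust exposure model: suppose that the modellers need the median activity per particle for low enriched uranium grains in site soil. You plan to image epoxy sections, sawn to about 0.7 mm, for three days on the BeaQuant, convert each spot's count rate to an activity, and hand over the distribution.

1. Thin the sections to less than about 100 µm before imaging. On thick epoxy, air pockets create weak hotspots that would pad the distribution's low end and pull the median down. Thinning removes almost all of them, whereas repositioning merely moves them with the sample.
2. Retain event times from the very start. Averaged over spots, pocket signals increase for some 4–10 hours and then stabilize, uranium particles count evenly, and dust and electronic signals wane.
3. Cut the 72 hours into 25 bins of 2.88 hours, and graph bin counts divided by each spot's total. This puts weak and strong spots on one scale.
4. Graph a few confirmed particles, including weak ones, a few pockets well away from particles, and an undamaged blank from the same acquisition. Real grains are not guaranteed to stay flat in a section left thick.
5. Add electron images and elemental maps. These reveal voids and help distinguish particles from sorbed activity, which can also be steady.
6. Remove rising spots as probable artifacts only if the reference pockets rise while particles and blank remain flat. Calculate the median from the accepted particles.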